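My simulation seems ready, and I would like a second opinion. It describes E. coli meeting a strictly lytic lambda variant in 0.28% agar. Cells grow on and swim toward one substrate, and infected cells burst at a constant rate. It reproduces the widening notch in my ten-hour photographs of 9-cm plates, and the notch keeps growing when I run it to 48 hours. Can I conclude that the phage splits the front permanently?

Best answer: No, because both your model and your plates can miss the notch closing. Attractant survives where bacteria are killed and lures the two shoulders inward. They can join in a lagging cusp that carries a confined infection steadily forward.

Change two assumptions first. A constant bursting rate implies exponential latency, which favours continued divergence. Replace it with a chain of L ≈ 1/CV² stages, where CV is the latent period's coefficient of variation. For example, CV = 0.2 calls for 25 stages, each exited at 25 times the overall lysis rate. Next, split your substrate into a growth nutrient and an attractant, since a single field gives artificially straight edges. Keep infected cells swimming and consuming, as simulations suggest that transport requires most of their normal chemotaxis, though direct measurements are lacking.

Then test the prediction under mineral oil on a 24-cm plate, starting near a corner and imaging for two days. Trace the front by frame differencing, and look for a width plateau with the infection keeping pace.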